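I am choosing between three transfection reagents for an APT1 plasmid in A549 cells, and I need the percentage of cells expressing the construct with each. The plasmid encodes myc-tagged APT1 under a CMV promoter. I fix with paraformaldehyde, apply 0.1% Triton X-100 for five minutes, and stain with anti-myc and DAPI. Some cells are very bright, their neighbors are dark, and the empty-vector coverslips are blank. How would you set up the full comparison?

Your present staining suits this job. APT1 becomes troublesome when you need to see the endogenous protein, which can stay undetectable after Triton, probably because its epitope is concealed. In that case, exchanging permeabilization for 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes and then 95°C for 5 minutes can bring out a predominantly mitochondrial signal. Labs disagree on how well that works, so verify it with depleted cells if you ever need it.

You are detecting an overexpressed myc epitope, and your bright cells and blank controls show that it is accessible. Harsher processing could detach cells and skew your counts.

Seed equal numbers, transfect on three separate days, and fix at the same interval each time. Include an empty-vector control for every reagent and set the positive threshold from those controls. Choose fields in the DAPI channel, keep exposure constant, and divide myc-positive cells by total nuclei. Record cell density to catch toxicity. Score whole-cell brightness without requiring a Golgi or surface pattern, which appears to depend on fluorescent protein tags.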